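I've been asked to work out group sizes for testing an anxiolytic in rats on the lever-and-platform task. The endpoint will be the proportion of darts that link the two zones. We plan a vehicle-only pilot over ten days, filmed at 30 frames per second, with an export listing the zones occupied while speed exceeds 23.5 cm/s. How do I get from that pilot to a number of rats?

A power calculation inherits whatever its endpoint really measures, so I'll start there. This one describes an entire action using only the interval in which a signal is high. The rise and fall are left out, and how much goes missing depends on the shape of the curve.

For a dart to link the zones in this export, the rat must already be fast at one and still be fast at the other. Trips with a gentle start or finish won't qualify, so my baseline will be too low. Worse, if the drug slows the rats a little, the same route could earn fewer links. I could end up powering a study to detect altered acceleration and calling it altered destination. There is no general correction factor that I can borrow.

I need the full pilot tracks, then, because a dart can be merely the quickest stretch of a crossing. I'll extend each by 1 s at both ends and reassign it to platform, lever, both or neither, leaving counts and speeds on the unextended bouts. I'll fit a multilevel multinomial model to each set of labels, with an intercept and day slope for each rat. Then I'll simulate group sizes from the extended version's predicted probabilities and between-rat variation, and see whether the number holds with 0.5 and 2 s extensions.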